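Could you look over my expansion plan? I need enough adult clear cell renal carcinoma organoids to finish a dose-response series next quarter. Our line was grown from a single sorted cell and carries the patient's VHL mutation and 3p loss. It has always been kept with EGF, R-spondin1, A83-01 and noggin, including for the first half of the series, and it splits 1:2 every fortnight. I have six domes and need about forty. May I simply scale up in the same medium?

Yes, use the same medium. R-spondin1 and A83-01 are a concern when a culture contains normal kidney epithelium, as fresh surgical digests often do, because they help those cells compete with the tumour. Your line descends from one cell and carries the tumour's alterations, so it has no normal population to favour. Changing the recipe now would only make the two halves of your series harder to compare.

1. Freeze backup vials at the next split, and run your routine mycoplasma and identity checks.
2. Continue splitting 1:2. Three passages take six domes to forty-eight in about six weeks, so allow a fourth to cover freezing and losses.
3. Reserve enough of your current matrix and supplement lots to finish the work.
4. Match the earlier plates in seeding density, organoid age at dosing and exposure time.
5. Include vehicle controls on every plate, and repeat one compound from the first half to check that the response has held steady.

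Record the passage number with each curve, and fit the data as you did before.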